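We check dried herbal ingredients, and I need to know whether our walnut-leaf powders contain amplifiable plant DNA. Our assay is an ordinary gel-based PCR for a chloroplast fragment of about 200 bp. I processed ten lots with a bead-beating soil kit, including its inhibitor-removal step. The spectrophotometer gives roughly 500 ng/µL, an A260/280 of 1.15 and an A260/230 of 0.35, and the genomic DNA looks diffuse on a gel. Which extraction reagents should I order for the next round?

Order nothing until you have tried amplifying what you have. Walnut leaves are rich in phenolics, which can spoil absorbance ratios without necessarily stopping polymerase at working dilution. Your kit includes inhibitor removal, and a short chloroplast target is present in many copies, so even scant, partly fragmented DNA may be enough.

Dilute to a nominal 20 ng/µL by dividing the reading by 20. At 500 ng/µL, that is 25-fold, or 2 µL of extract plus 48 µL of water. The true concentration is probably lower. Use 2 µL per 25 µL reaction with your normal cycling programme, alongside a known positive and a no-template control. Keep every extract that gives a distinct 200 bp band while the no-template lane stays empty.

Where a lot fails, test stronger and weaker dilutions, and add known amplifiable DNA to a parallel reaction. If that also fails, suspect inhibition. If it amplifies, suspect insufficient target.

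This advice rests on limited work with coffee roots, so your own PCR is the check for walnut. Success would not establish suitability for quantitative PCR.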